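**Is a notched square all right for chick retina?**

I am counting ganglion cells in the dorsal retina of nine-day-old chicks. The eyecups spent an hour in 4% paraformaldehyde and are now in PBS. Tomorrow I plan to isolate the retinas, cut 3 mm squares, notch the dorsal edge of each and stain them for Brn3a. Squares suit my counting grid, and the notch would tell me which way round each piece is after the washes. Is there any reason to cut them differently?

**Best answer:** Go ahead with the notched squares. Shape matters when chick retina is alive, as in electrode recordings, because corners can trigger spreading depression, a wave of depolarisation that suppresses light responses across the piece. For that work you would cut a rounded piece from an area that had never folded.

Your eyecups have already been fixed in paraformaldehyde, so the tissue cannot produce such a wave. Use sharp scissors, put the notch off-centre so that you can spot a flipped piece, and count away from the cut edges as usual.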